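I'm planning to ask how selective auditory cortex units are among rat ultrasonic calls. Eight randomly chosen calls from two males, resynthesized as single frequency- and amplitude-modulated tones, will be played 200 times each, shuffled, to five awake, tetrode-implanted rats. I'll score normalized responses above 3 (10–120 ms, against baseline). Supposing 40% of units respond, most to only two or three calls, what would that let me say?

The first thing I'd ask is whether resynthesis keeps what matters. Reducing a sound to one modulated tone assumes a single dominant frequency at each moment. That would badly damage speech or a harmonically rich monkey call, but rat ultrasonic calls are narrowband whistles with generally weak harmonics, so the assumption holds well.

Your scoring window comes from work with brief stimuli and assumes that responses arrive early. Most 50-kHz calls last tens of milliseconds and fit comfortably. Only if your draw included long calls, such as 22-kHz alarms, would you be scoring just their onsets.

A threshold can also make similar responses look selective when they fall either side of 3. With 200 shuffled repeats, response sizes should be well estimated, so you can readily see whether the unscored calls are near misses.

You could say that about 40% of sampled units respond to at least one of these calls by your criterion, and that most of those are selective within the set, responding to roughly a quarter to three-eighths of it. That is a sound descriptive result for these eight calls. It would not establish specialization for vocalizations or their meaning, since ordinary tuning to frequency, level and modulation could produce the same selectivity.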